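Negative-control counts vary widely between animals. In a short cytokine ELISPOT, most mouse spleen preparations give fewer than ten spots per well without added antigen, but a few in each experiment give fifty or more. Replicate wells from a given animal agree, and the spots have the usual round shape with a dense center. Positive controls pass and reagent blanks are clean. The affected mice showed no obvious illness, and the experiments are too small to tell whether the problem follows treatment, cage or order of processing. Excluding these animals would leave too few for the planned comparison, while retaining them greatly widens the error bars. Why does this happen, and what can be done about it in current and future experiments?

These are most likely real cytokine-secreting cells. Agreeing replicates and clean blanks point to the animal or its cell preparation.

The likeliest cause is activation in vivo, from recent dosing, a persistent adjuvant depot, fight wounds or subclinical infection. Check skin, injection sites and spleen weights, and sample later after dosing if possible. Next is handling, since delays, harsh dissociation or a counting error affect every well from one spleen. Standardize the time to plating, remove clumps and check viable counts. Third, some mice respond to a culture ingredient, especially bovine serum proteins if they received cells grown in FBS. Serum-free media can also contain proteins, and may stimulate cells from only some immunized animals.

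To distinguish these, retest high and low animals side by side, with and without a few hours of rest and a wash, in your usual medium and base RPMI without serum, albumin or serum substitute, which supports mouse splenocyte IFN-γ assays for up to 24 hours. Include antigen wells to check that your specific response survives. Background that follows the medium implicates an ingredient, so switch medium for all groups. A fall after resting suggests recent activation. Processing two halves of a spleen independently next time will test handling.

For the current data, keep every animal that passes technical checks. Show unstimulated and stimulated counts for each mouse, subtract each animal's own background and retain negative values. Avoid stimulation ratios, which are unstable at low counts. Analyze comparable experiments together, with experiment as a blocking factor and mouse as the unit, and report a sensitivity analysis without the high animals. If the conclusion changes, call it provisional. Plotting background from all runs against treatment, cage and processing order may also reveal a pattern, and a treatment effect would be a result worth reporting once you have checked whether it depends on the medium.

In future, spread treatments across cages, randomize processing order, set exclusion rules beforehand and size groups for the variability you actually see. Freeze spare cells from every spleen. If the problem persists, intracellular staining with T cell and NK markers can separate the antigen response from bystander secretion, although it is less sensitive.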